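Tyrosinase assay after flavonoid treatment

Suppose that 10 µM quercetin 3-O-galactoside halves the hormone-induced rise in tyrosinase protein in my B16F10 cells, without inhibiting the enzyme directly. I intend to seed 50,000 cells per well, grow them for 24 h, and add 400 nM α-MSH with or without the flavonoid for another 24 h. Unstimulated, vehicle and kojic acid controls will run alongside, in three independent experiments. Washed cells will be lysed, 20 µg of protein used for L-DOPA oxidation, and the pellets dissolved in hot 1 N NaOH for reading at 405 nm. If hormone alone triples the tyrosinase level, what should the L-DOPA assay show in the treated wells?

With L-DOPA in excess, the initial rate of dopachrome formation, read at about 475 nm, tracks the amount of active tyrosinase in the lysate. Set the unstimulated level at 1. Hormone raises it to 3, a rise of 2, and halving that rise leaves a level of 2. Since the flavonoid does not inhibit the enzyme, any carried into the lysate will not lower the rate further.

Could toxicity depress the reading as well? That would require substantial damage to the cells that remain attached, which is unlikely with 10 µM of this glycoside for 24 h. Washing also removes detached dead cells, and loading 20 µg of protein in every reaction corrects for differences in cell number, so modest cell loss would not change the prediction.

The treated wells should oxidise L-DOPA at about twice the unstimulated rate. That is roughly 67% of the rate with α-MSH plus vehicle, or a one-third reduction in total activity.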